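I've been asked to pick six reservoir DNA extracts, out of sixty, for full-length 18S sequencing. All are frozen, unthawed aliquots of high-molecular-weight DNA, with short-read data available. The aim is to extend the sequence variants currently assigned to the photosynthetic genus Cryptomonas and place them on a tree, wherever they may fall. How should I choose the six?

Fragmented DNA is the familiar obstacle to long amplicons, but these extracts are intact.

I'd naturally select by genus assignment, and a label checked on a few examples can cover more than intended. A mouse tool for deleting genes in brown fat, for instance, also acts in a bit of brain that routine surveys skip. Among cryptophytes, aplastidic cells apparently sit within photosynthetic genera even after CRY1 and Goniomonas are discarded, so a curve of phototrophs needs cells scored for plastids.

Such cells may well be in my samples. But they mislead only when the name is taken as evidence of photosynthesis, and my targets are the sequences themselves. A variant from a colourless cell belongs on this tree as much as any other.

So the read table is enough. I'll rank the extracts by their share of Cryptomonas-assigned reads and pick six rich ones that together cover the most variants.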